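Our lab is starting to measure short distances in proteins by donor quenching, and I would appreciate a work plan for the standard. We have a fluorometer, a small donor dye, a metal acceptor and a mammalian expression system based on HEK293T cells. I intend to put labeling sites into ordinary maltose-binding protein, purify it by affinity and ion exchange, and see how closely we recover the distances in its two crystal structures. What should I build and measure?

The most important decision is to weaken the binding pocket. Wild-type MBP from these cells can purify closed, apparently carrying a host ligand through both washing and ion exchange. Maltose's quick release says nothing about how fast that ligand leaves. If you assign the open structure to protein in plain buffer, you may be wrong by the entire conformational change.

1. Put W340A in every construct. This restores switching and raises the maltose Kd from about 2 µM to about 280 µM.
2. Build one pair across the cleft, which shortens on closure, and one behind the hinge, which lengthens. Make matching controls without the acceptor site.
3. Titrate the labeled protein and choose a concentration from occupancy = [L]/(Kd + [L]). Expect to need 10 mM maltose, which gives 97%, since 1 mM gives only 78%.
4. In each state, measure donor fluorescence before and after adding acceptor. Divide the after/before ratio by the same ratio for the control, and subtract the result from 1 to get E.
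5. Confirm that maltose moves the two efficiencies in opposite directions, saturably and by roughly the predicted amounts. Only then assign the open structure. If both pairs look closed and neither moves, suspect an occupied pocket before blaming the probes.
6. Convert to distance with E = 1/[1 + (r/R₀)⁶]. A modestly compressed change is expected from distance heterogeneity. To correct it, average the equation over a Gaussian with a full width at half maximum of 8 Å and solve for the mean. That width is an assumption, so repeat over 6–9 Å.

The evidence for carryover is thin and the ligand has not been identified, which makes step 5 essential. If you need the native pocket, try bacterial expression or unfolding and refolding, and apply the same test. A preparation that already switches fully needs no mutation.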